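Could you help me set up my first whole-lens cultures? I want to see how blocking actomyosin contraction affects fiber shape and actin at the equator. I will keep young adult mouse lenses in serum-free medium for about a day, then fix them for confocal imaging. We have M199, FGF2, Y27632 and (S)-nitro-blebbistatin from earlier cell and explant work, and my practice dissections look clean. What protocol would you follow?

Your most important choice is to keep FGF2 at about 1 ng/mL. Explant recipes use around 100 ng/mL to trigger differentiation, but in whole lenses even 5–25 ng/mL dampens basal protrusions further and squeezes tips together, potentially hiding your effect. With none, packing deteriorates and stress fibers appear.

Supplement M199 with that FGF2, 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. Begin with 40 µM nitro-blebbistatin or 50 µM Y27632, alongside matched solvent controls. Check toxicity yourself, since 50 and 100 µM, respectively, make fibers look abnormal.

Incubate for 24 hours at 37°C in 5% CO₂. Fix for three hours in 10% neutral buffered formalin, then stain overnight at room temperature with phalloidin and Hoechst in PBS containing 1% Triton X-100.

These doses are not widely validated, so fix some lenses immediately too. Working back from the fulcrum, your controls should share their smooth hexagonal tips and then their lamellipodia. If they do not, choose the most faithful of 0, 0.5, 1 and 5 ng/mL. Successful inhibition should give shorter fibers with nuclei shifted apically.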